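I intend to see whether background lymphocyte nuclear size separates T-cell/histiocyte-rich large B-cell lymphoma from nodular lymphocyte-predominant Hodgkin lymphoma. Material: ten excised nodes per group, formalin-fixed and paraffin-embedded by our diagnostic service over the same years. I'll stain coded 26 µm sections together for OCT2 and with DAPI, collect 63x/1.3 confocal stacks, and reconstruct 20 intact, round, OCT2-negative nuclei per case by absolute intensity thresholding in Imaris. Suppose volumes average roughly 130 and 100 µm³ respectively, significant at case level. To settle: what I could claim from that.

Absolute thresholding makes volume depend on brightness, and these volumes correspond to diameters of only about 6.3 and 5.8 µm. However, a false difference would need systematically brighter DAPI in one group. With shared processing, similar block ages and coded sections stained together, variation in staining and depth should mainly add scatter, which the case-level test already includes.

I could claim that round, OCT2-negative background nuclei average about 30% larger by volume in T-cell/histiocyte-rich large B-cell lymphoma than in nodular lymphocyte-predominant Hodgkin lymphoma in this fixed material. Whether size classifies individual patients depends on the overlap between case means, and any cutoff would need testing in independent cases.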